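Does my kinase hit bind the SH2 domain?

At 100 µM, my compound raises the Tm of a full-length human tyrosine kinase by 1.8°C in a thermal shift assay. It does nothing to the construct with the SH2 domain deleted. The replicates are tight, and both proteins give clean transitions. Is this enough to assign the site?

No. A detergent can also give a 1–2°C shift that disappears with a domain, simply by sticking weakly to it. Run 100 µM CHAPS on both constructs in matched buffer and DMSO. If it mirrors your hit, the melts cannot establish a site. Detergents move Tm in either direction, and labs report differing outcomes, so measure the direction and amount for your kinase. Before assigning SH2, require independent, saturable binding with sensible stoichiometry, such as a surface plasmon resonance titration that plateaus at a response consistent with one site.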